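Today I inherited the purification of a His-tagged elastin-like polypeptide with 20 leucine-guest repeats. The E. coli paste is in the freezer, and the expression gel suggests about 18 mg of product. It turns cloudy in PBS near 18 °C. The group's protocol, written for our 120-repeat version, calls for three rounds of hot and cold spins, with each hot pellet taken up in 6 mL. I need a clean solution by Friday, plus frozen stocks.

My first instinct is that the smaller chain should dissolve more easily, but with leucine ELPs the reverse can hold. If disassembly lags assembly by 15–20 °C, mine would need to be near freezing or colder to come apart. The old protocol also puts it at 3 mg/mL, so each cold spin could throw much of it away. What matters most is keeping warm exposure short and sonicating on ice before that spin.

1. I will lyse in 8 M urea and purify by metal affinity, which should leave only one thermal cycle to do after exchange into cold PBS.
2. I will stay below 0.4 mg/mL throughout that cycle. At over 2.5 mL per milligram, 18 mg needs more than 45 mL, so I will use 55 mL. Diluting after a precipitate forms may be too late.
3. I will heat just until the protein aggregates, spin promptly, and bury the tube in ice. It must not wait on the bench, which is above its transition.
4. I will resuspend in ice-cold PBS and bath sonicate on ice for 30 minutes, replacing the ice as it melts. A packed pellet may take longer.
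5. I will read an unspun aliquot by dynamic light scattering at 5 °C in a prechilled cuvette. Free chains are under about 10 nm, while aggregates are hundreds of nanometers or more. If contaminants could be scattering, I will spin a little and compare pellet and supernatant on a gel.
6. If product is still insoluble, I will add cold buffer and sonicate again before spinning the batch.
7. I will label concentrated stocks for sonication on ice after thawing.

Experience differs between labs, and neither the threshold nor the sonication time rests on measured yields. I will therefore check recovery on a small portion first, particularly if I ever need to exceed 1 mg/mL.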